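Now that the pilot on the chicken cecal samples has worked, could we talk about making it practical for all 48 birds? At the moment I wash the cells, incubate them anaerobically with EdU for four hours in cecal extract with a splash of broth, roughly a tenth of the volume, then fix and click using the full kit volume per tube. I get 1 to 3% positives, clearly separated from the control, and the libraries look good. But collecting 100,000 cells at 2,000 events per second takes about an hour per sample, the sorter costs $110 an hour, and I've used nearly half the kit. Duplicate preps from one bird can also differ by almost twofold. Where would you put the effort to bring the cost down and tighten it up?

I'd put the effort into sorting fewer cells faster, since your current plan costs about $5,300 in sorter time before duplicates.

1. Collect 25,000 to 50,000 positives. Check this first by comparing libraries from 10,000, 25,000 and 100,000 cells from one prep, alongside a sheath blank.
2. Concentrate the samples and try 5,000 to 8,000 events per second at low sample pressure, ideally with a 70 µm nozzle. At 2% positive, 25,000 cells at 5,000 per second takes about five minutes plus changeover. Reanalyze for purity, and slow down if it drops.
3. Try more broth, since doubling the positives halves the sort. Mouse fecal supernatant alone supports almost no labeling, while a 1:1 mix with reduced BHI labels about as well as pure broth. Chicken extract may differ, so compare your mix with 25, 50, 75 and 100% broth, and take the least that labels about as well as pure broth.
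4. Scale the click to 100 µL, keeping reagent concentrations unchanged, and compare it with the full volume. If the kit still won't stretch, buy the dye azide, copper sulfate, THPTA and ascorbate separately.
5. Locate the variability by splitting one fixed sample into three clicks. If they disagree, standardize cell input, permeabilization and washes, and use fresh ascorbate. If they agree, look upstream at homogenization, oxygen exposure and time from collection.
6. Use one batch of pre-reduced extract and broth, and a fixed starting cell density. Balance treatment groups across days, with an aliquot of one fixed reference sample in each click batch.

More broth or time can favor fast growers, so keep the four hours and compare libraries before switching medium. Either way, you're measuring replication potential in that medium.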